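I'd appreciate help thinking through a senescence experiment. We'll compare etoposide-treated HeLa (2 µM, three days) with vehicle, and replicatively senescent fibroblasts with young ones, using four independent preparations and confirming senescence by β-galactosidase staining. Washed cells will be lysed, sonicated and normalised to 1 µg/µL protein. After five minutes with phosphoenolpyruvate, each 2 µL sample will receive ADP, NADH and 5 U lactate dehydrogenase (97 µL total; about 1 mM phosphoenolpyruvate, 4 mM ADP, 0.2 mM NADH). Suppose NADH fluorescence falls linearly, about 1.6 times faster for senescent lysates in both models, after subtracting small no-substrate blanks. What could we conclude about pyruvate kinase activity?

I'm really watching NADH disappear, so I first ask whether the coupling step or the optics could set the slope. Two micrograms of lysate should contain roughly milliunits of pyruvate kinase, against 5 U of added lactate dehydrogenase, so differences in endogenous dehydrogenase hardly matter. Senescent cells are more autofluorescent, but at this dilution that should add a small constant offset. Changing the slope 1.6-fold would need substantial quenching, which so little lysate is unlikely to cause.

What else could consume NADH? Independent oxidation appears in the small blanks, and pyruvate formed during preincubation would give a brief initial drop. Phosphatases could release pyruvate continuously from phosphoenolpyruvate, but they would need to supply about 60% of the control rate to explain the gap. That is implausible against such an abundant glycolytic enzyme, and omitting ADP would confirm it. If pyruvate kinase were unchanged, I'd expect nearly matching corrected slopes.

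I would conclude that senescent lysates have about 1.6 times the pyruvate kinase activity per unit protein in both models, under these assay conditions. That doesn't distinguish more enzyme from more active enzyme, or establish glycolytic flux in living cells.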